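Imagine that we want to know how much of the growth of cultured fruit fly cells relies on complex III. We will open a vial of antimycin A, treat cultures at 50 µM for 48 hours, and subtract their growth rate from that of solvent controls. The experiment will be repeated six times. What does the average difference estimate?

All six repeats share one vial. In rat cardiomyoblasts, this dose arrests growth with some lots and largely spares it with others; equivalence in fly cells is unsettled, so allow a lot term:

observed difference = effect common to lots + this lot's deviation + noise.

Averaging repeats shrinks only the noise. The deviation stays constant and hidden, so the average cannot be assigned to complex III. Revealing it requires changing the lot while holding everything else fixed. Therefore run several suppliers' lots side by side in one serum batch, and report each lot's difference separately.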